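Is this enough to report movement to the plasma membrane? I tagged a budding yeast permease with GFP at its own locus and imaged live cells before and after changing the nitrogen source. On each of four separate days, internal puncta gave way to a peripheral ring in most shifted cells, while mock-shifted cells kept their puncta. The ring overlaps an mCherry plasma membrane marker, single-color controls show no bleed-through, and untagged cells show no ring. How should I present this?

Yes, you can report that the fusion relocalizes after the shift.

A surface ring deserves particular suspicion when the protein is fused to mTagBFP2. In budding yeast, that tag can add plasma membrane signal that varies between experiments and imitates a treatment effect, so such a ring needs confirming with another fluorescent protein. Your permease carries GFP, which means that concern does not apply, and you have no need to rebuild the strain because of it.

Go ahead with the ordinary analysis. Define what counts as a ring, score the images with the condition hidden, and divide ring-positive cells by all cells scored. Plot the shifted and mock-shifted fractions as a pair for each day, treating the four days as your replicates. Show representative cells at matched display settings, together with the marker overlay and the untagged control.

Those controls establish the signal's position and exclude autofluorescence, while your repeats tie it to the shift. As with any tagged protein, name the fusion in your conclusion, since that is what you observed.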